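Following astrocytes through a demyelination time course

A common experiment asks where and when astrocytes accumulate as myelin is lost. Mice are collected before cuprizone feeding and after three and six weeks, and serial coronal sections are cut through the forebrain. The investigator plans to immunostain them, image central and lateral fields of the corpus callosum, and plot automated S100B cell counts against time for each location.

Select the stain for the cells it detects at each site, and consider convenience afterward. S100B marks almost every GFAP-positive cell at the demyelinating midline, yet laterally it can miss a third or more, even before treatment. Equal populations may therefore appear unequal. Since supporting evidence is sparse, measure the gap locally instead of correcting by a fixed factor.

For every time point, co-label sections for GFAP, S100B, SOX10 and DAPI. Keep field positions constant and treat the two sites separately. After excluding SOX10-positive oligodendroglia, calculate:

Coverage = cells bearing the candidate marker / cells bearing either astrocyte marker

This is an upper limit, as some astrocytes may bear neither. Favor high coverage that is stable over time. Expect GFAP to be preferable in lateral lesions and S100B to be adequate centrally. Comparing sites directly requires a marker that performs well in both.

GFAP is scored in a three-dimensional perinuclear shell, with continuity to a soma or process required, and checked by blinded counting at each stage. Report marker-positive astrocytes, and confirm changes independently, because reactive cells upregulate GFAP.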